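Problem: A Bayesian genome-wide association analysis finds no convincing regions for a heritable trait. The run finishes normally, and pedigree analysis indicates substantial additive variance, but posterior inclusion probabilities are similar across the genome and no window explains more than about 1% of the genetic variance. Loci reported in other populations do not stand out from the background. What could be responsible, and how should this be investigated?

My best bet is a highly polygenic trait studied with too few records to resolve individual loci. High heritability does not imply large effects, and published loci may be overestimated, rare or poorly tagged in your population. However, mismatched records produce the same flat picture.

The quickest way to separate the causes is to fit GBLUP and the pedigree model to the same individuals with the same fixed effects, then compare heritabilities and cross-validated accuracy.

1. If genomic heritability is reasonably close to the pedigree estimate and prediction is at least as good, suspect small effects and limited power. More records or a meta-analysis will help more than a longer chain.

2. If genomic heritability is near zero, suspect misaligned genotypes and phenotypes, especially if the software matches by row order. Rejoin the files by ID and compare genomic with pedigree relationships. Parents and offspring should be near 0.5.

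3. If GBLUP works but the Bayesian run recovers much less variance, check the prior scale and whether pi means the included or excluded fraction. Including nearly every marker also flattens inclusion probabilities. Try BayesCπ or BayesR with three or four chains, and summarise inclusion over windows of about 1 Mb, since correlated markers share the signal. If your model selects whole windows with one shared effect variance and includes nearly all of them, it may be fitting noise because markers vastly outnumber records. Try estimating the included fraction on an evenly thinned panel, then fixing it in the full run.

4. If identities are sound but genomic heritability remains low, markers may tag causal variants poorly, or shared environment may inflate the pedigree estimate. Check coverage after filtering, consider imputation, and fit litter or maternal effects where relevant.

If doubt remains, add simulated QTL explaining 1%, 2% and 5% of genetic variance to your real phenotypes and rerun several replicates. This measures power, although it cannot expose mismatched IDs. Also test the published loci directly in a mixed model, which carries a much smaller multiple testing penalty.

If the checks pass, report the result as consistent with polygenic inheritance, along with the effect size you could have detected.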